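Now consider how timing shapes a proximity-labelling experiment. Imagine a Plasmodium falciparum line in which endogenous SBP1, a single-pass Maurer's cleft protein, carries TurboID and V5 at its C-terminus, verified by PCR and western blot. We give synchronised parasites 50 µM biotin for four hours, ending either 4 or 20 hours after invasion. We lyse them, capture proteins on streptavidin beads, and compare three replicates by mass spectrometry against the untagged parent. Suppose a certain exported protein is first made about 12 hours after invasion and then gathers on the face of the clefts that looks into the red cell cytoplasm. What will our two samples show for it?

Our fusion must cross the vacuolar membrane to reach the clefts, so we might worry that TurboID would obstruct it. However, the export machinery unfolds its cargo, and SBP1 tolerates ordinary folded C-terminal tags, so trapping is unlikely. Once it arrives, its C-terminus faces the red cell cytoplasm, placing the enzyme on the same side as our protein.

Timing therefore decides the result. During the first pulse, from 0 to 4 hours, the protein has not been made, so we expect no enrichment over the parent. By the second, from 16 to 20 hours, it has had several hours to gather, and we should find it biotinylated and clearly enriched.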